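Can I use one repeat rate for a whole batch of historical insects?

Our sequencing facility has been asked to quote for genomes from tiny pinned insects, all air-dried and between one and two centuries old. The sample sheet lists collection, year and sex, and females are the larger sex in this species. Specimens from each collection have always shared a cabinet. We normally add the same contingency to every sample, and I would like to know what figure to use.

**Top answer**

These libraries are made from whatever DNA survived both the initial drying and the years in the cabinet. A larger insect may take longer to dry and so decay further, and shared storage would never erase that difference. This could explain why weak libraries tend to come from the bigger specimens, while a male of just 1 mg can sequence well.

A flat contingency would therefore probably leave your females short. Quote for this many weak libraries instead:

(female count × 0.33 to 0.5) + (male count × 0.1).

With thirty of each, that means ten to fifteen females and three males, so most of the reserve belongs to the females. If the client can still swap specimens and does not need two X copies, suggest males.

Make the quote adjustable after a low-depth run has shown insert sizes, mapping and duplication. Later, top up genomes under 10× depth or 80% breadth if their libraries are not exhausted.

The rates are rough, and labs have not all found this pattern. Check it by comparing male and female autosomal coverage collection by collection.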